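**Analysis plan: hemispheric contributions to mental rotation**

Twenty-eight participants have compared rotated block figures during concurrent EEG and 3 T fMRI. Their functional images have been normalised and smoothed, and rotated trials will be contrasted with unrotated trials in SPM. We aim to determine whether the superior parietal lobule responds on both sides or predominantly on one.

Coverage will be audited before interpretation, because EEG equipment can dim cortex until default masking leaves it untested. We will quantify each lobule's inclusion in individual and group masks and examine mean images for darkening. If excluded tissue retains signal, each participant's smoothed volumes will be multiplied by the grand mean image divided by their own smoothed mean, guarding against near-zero values, and both levels refitted. As this remedy has little validation, we will recheck coverage and test whether estimates track dimming before comparing hemispheres. Unrecoverable cortex will be reported as not assessable.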